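When does a positive identification identify the wrong thing? Give mice Staphylococcus aureus, and you may recover bacteria of the matching sequence type even though colonisation failed. Standard typing reads just seven genes, and the animals' own resident strain can match at all seven.

Or stain a dog's mast cell tumour for the proliferation marker Ki-67. Inflammatory cells often turn faintly brown too, so software counting every brown nucleus overestimates tumour growth. In both cases, bystanders pass the test and are credited to the target.

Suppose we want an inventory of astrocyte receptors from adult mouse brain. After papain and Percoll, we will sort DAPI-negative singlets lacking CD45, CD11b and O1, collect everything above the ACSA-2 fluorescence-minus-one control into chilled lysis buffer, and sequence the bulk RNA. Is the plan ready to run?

Again, any positive signal confers membership, so whatever else stains will lend its properties to the target. ACSA-2 is our typing test, and dim events are our bystanders. They could put neuronal and vascular receptors on the astrocyte list.

So, not yet. ACSA-2-intermediate events bring both neuronal and endothelial RNA through all those exclusions. Adult neurons survive dissociation poorly, but fragments can pass as live singlets. Gate high and intermediate events separately, use their distinct forward and side scatter to place the boundary, and confirm depletion of Snap25 and Pecam1 by pilot qPCR. Then collect only the high population, which can leave both signals very low.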